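A filter designed around ordinary cases makes its mistakes among the unusual ones, and makes them every time.

Take chemists cataloguing sugar-bearing peptides. Some software exports only the sugars named in a standard database, dropping others even after identifying them. You can run the sample all week, and those sugars will never reach the library.

Or take microbiologists sorting gut bacteria with a sugar-binding protein. If they discard species undetected before sorting, they can lose true binders that were simply too rare to see until sorting concentrated them.

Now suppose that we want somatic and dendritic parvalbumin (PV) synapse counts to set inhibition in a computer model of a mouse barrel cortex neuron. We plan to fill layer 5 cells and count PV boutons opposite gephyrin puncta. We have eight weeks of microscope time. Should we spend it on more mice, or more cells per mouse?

Notice that every replicate goes through the same gate, so replication only tightens our estimate of what gets through. Gephyrin is our database entry, our detection before sorting. It misses roughly a tenth of PV synapses on dendrites, but a fifth to a third on somata. Our model would confidently place too few at the cell body.

So spend the first weeks on the definition. Count PV boutons with synapsin apposed to GABA-A receptor α1, whatever their gephyrin. Reserve tissue for electron microscopy, and find the false-negative rate in each compartment. Only then use the variation in corrected counts to divide the remaining time between mice and cells.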